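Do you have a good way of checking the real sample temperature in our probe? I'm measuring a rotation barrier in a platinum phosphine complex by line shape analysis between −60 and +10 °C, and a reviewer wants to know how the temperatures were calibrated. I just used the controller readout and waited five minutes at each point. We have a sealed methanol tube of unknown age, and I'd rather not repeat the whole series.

You can calibrate retrospectively with the methanol tube, provided the probe is unchanged.

1. Check that it is neat methanol with two sharp peaks and a sensible room-temperature reading. Age rarely matters if the seal is intact.
2. Reproduce your gas flow and cooling settings at five or six set points, running unlocked.
3. Calculate T in kelvin as 409.0 − 36.54Δ − 21.85Δ², where Δ is the peak separation in ppm. Dilute or deuterated standards need different equations.
4. Read at five and fifteen minutes to test your original wait, repeating only points where drift matters.

Then correct your temperatures, refit the Eyring plot and report the calibration as retrospective, typically good to 1 or 2 K. The free energy barrier should move little, but the enthalpy and entropy are more sensitive.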